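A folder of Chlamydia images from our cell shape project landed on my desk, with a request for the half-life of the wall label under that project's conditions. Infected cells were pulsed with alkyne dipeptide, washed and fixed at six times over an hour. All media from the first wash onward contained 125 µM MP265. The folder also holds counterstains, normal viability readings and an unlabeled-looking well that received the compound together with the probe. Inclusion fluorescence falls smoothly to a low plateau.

My instinct is to fit a simple decay, and I only need to ask whether label could still have been entering the wall. That happens when intracellular bacteria go on using probe left behind after washing, and it makes loss look much slower than it is.

Here MP265 was present throughout the chase. It inhibits MreB, which Chlamydia needs for wall synthesis, and the dark well shows that it stopped incorporation in these cultures. Any leftover probe had no route into the wall, so I can fit the curve as it stands.

I will outline inclusions using the counterstain so that I do not miss the dim ones, subtract local background and integrate the probe signal. Then I will fit L(t) = A·exp(−kt) + C, inspect the residuals and calculate ln(2)/k with a confidence interval. The plateau is well sampled, which should help constrain C.

My reply will give the half-life of the label in the presence of MP265. That is the condition they asked about, and I will make no claim that untreated bacteria have exactly the same rate.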